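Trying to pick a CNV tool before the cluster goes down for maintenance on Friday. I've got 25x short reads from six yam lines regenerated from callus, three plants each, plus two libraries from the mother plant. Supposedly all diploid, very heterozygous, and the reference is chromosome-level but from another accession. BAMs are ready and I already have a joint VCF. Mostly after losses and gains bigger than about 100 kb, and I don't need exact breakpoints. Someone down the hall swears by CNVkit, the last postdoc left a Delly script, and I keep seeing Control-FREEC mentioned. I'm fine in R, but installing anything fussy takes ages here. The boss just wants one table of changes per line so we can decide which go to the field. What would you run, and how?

I'd use binned depth plus allele balance in R. At 25x, 100 kb changes are easy to see, and comparing with the mother cancels most reference artefacts.

1. Before Friday, run mosdepth on every BAM with `-n -x -Q 20 --by 10000`. It comes as a single binary, though samtools bedcov also works. Export allele depths with bcftools query, and the rest runs on a laptop.

2. Normalise each sample by its median. Drop bins where the mother is below half or above twice her median, then calculate each plant's log2 ratios against her average. Plants of one line can carry different deletions, which pooling would dilute.

3. Segment with DNAcopy, keeping at least ten bins. Expect about -1 for losses and +0.58 for gains, and flag intermediate shifts as possible mosaics. Compare the two mother libraries to gauge noise.

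4. Check the mother's heterozygous SNPs. Losses push allele fractions towards 0 and 1, and gains towards one third and two thirds. Plot these genome-wide too, since normalised depth hides ploidy changes. Exact doubling needs flow cytometry.

5. Report line, coordinates, size, type, allele support and how many of the three plants carry each change. Keep well-supported changes seen in only one plant, as they may still be common in the line. If one would decide what goes to the field, genotype a few dozen plants for it, with roots and leaves from several to check for chimerism.

CNVkit in WGS mode is a good substitute for the first three steps if your neighbour's installation works. Control-FREEC adds little here, and Delly is mainly useful later for breakpoints.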